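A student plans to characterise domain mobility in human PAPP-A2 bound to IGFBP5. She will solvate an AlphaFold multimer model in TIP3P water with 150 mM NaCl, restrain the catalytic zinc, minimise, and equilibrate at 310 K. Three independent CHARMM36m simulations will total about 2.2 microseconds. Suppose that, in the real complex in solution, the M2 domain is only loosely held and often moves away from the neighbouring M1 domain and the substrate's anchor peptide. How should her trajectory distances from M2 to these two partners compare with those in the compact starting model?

Molecular dynamics lets a structure move under thermal motion and the forces specified by a force field. An AlphaFold model supplies one starting arrangement, and it often shows domains packed together even when their contacts are transient in solution. Once equilibration restraints are released, well-supported interfaces tend to persist, while weak ones loosen. Restraining the zinc preserves the catalytic site without holding M2 in place.

One might wonder whether the force field, through its balance of protein-protein and protein-water attraction, would decide the outcome. CHARMM36m with TIP3P can favour overly compact states, which could slow separation or reduce the time spent open. To erase the expected movement, though, that bias would have to keep a loose interface shut throughout all three runs. Each lasts roughly 700 ns, which is a reasonable period for weak contacts to break and a tethered domain to swing away. Since M2 is taken to separate readily in reality, the bias is more likely to affect the extent of opening than its occurrence. It also works against separation, so it would be an unlikely explanation for any opening she sees.

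Her M2 to M1 and M2 to anchor peptide distances should therefore be larger on average than in the starting model, and should fluctuate widely. The two distances should often rise together as M2 leaves both partners, with possible returns towards the compact arrangement. The starting values should lie near the low end of broad distributions that extend to longer distances. The runs will probably differ in when and how far they open, and one may stay compact for a long stretch.

She should plot both centre-of-mass distances for each run, marking the starting values. The expected picture is a folded M2 domain moving away as a unit, although this amount of sampling will give only a rough estimate of how often it is open.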